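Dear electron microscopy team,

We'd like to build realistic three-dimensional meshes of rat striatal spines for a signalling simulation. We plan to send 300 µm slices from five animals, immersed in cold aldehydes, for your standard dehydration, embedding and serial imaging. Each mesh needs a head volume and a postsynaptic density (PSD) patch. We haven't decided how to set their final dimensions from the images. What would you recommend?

Dear colleagues,

Your only view of the living shape would be a chemically treated one. Material can shift while it is being crosslinked and passed through solvents, and the outcome may look entirely natural. Isolated nerve terminals, for example, aggregate in formaldehyde, probably through continued linking, and can resemble oversized terminals or genuine synapses.

For your heads, we'd suspect an error in the opposite direction. In immersion-fixed, dehydrated mouse cortex they can lose almost half their volume, although PSDs keep their dimensions. Meshes copied directly would then concentrate signals too strongly, and uniformly enlarged ones would carry too much PSD.

We recommend sizing the two independently. The cortical results aren't consistent between labs, and striatum may differ, so let us high-pressure freeze part of each animal's tissue within minutes of dissection. We'll compare about 300 profiles per method, find the multiplier that aligns head areas, and take its square root for diameters, with PSD lengths assessed on their own. For draft meshes, use ×1.22 for head diameter, giving ×1.81 for volume, and keep each PSD patch at its traced area.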